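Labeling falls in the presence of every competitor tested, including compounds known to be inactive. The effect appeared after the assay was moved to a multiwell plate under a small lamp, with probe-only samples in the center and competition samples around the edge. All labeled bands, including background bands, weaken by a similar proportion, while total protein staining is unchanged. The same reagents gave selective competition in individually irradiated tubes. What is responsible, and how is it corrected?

Uneven illumination is almost certainly responsible. A small lamp delivers less UV to the edge of the plate, where the well walls also shade the samples, so the competition wells undergo less crosslinking. This explains why inactive compounds appear to compete and why background bands fade in proportion. True competition would preferentially weaken specific bands.

To confirm it, irradiate identical probe-only samples in central and edge wells, and include a competitor pair with the positions reversed. Weak labeling should follow position. If it follows the additions instead, check that solvent concentration and volume match across wells.

The best correction is a source that covers the whole plate evenly. Otherwise, raise the lamp and use only a central block of wells, aiming for intensity within about 10% by UV meter or probe-only labeling. Repeat a short time course, since raising the lamp lowers the dose rate. Let the lamp warm up, remove the lid, and keep the plate on a cold block in a marked position.

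Distribute replicates of every condition across the usable area, with a probe-only control beside each competitor and an inactive compound on every plate. The affected experiments should be repeated, because normalizing to background bands gives only a rough correction. If the field cannot be made uniform, return to individually irradiated tubes.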